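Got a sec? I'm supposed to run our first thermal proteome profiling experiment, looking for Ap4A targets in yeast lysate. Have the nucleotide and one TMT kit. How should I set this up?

I'd use the pooled version of the experiment, called PISA, where each sample is heated across a gradient and combined into one TMT channel. That fits replicates into one kit, whereas classic melting curves use a whole 10-plex per sample. With ten channels, run four vehicle, three Ap4A and three ATP samples, the last to flag general nucleotide binders. With 16 or 18, add a lower Ap4A dose and more replicates.

- Lyse mid-log cells cold in 50 mM HEPES pH 7.5, 150 mM KCl and 2 mM MgCl2 with protease inhibitors, ideally from independent cultures. Avoid phosphate, which lets Apa1 and Apa2 cleave Ap4A, and Tris, which interferes with labeling.
- Clarify, desalt to remove endogenous nucleotides, and adjust to 2 mg/mL.
- Add 0.5 mM neutralized nucleotide with equimolar extra magnesium, and incubate for 5 to 10 minutes at room temperature.
- Heat eight 30 µL aliquots per sample across roughly 44 to 58 °C for 3 minutes, then leave them for 3 minutes at room temperature.
- Pool equal volumes, spin at 100,000 g for 20 minutes at 4 °C, and take the supernatant without touching the pellet.
- Digest equal volumes containing about 25 to 50 µg, label, and check for over 95% labeling before mixing. Run about 12 high-pH fractions.

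Before opening the kit, rehearse the heating with a protein assay, aiming to lose about half the protein from the pool. Also check by HPLC that Ap4A survives the incubation, because breakdown is your main risk and its products stabilize their own targets. If it disappears, incubate briefly on ice or use an apa1 apa2 deletion strain.

Analyze with limma at 5% FDR, keeping shifts in both directions, and prioritize proteins that respond more to Ap4A than to ATP. Confirm those with purified protein, since complex partners can shift too. If ranking apparent affinities matters more than discovery, run a dose series near 50 °C instead.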